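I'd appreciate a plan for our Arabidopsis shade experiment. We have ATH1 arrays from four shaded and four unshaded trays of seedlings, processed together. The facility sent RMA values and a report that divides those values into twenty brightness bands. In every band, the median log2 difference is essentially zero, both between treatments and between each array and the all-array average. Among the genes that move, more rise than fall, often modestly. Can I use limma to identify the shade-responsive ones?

Yes, you can use the matrix as delivered. With more genes rising than falling, I would normally wonder whether RMA had left a brightness-dependent offset. Where that happens, typical differences drift away from zero over part of the intensity range, and unchanged genes can flood the results. The remedy is to subtract lowess curves fitted to genes whose ranks stay stable across arrays.

Your facility's report answers that concern. It describes the summarized values, and the differences center on zero in all twenty bands, between treatments as well as array by array. That is the information I would seek in M-versus-A plots, and it gives no reason for another normalization.

Remove the control probe sets, fit the two-group model with trays as replicates, and compute moderated t statistics for shade versus no shade. Apply the Benjamini-Hochberg adjustment at a threshold chosen beforehand, such as 0.05. Report log2 fold changes alongside adjusted p-values so that readers can judge the smaller effects, and interpret the excess of induced genes as part of the shade response.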